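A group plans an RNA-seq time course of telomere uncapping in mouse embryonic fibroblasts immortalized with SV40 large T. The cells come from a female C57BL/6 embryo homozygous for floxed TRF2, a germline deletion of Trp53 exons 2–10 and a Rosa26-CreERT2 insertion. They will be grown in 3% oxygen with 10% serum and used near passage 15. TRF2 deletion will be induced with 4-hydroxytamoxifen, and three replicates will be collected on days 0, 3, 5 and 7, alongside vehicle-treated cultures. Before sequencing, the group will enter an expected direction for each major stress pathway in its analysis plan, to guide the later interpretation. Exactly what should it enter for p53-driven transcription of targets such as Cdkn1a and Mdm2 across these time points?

What would I ordinarily expect? Losing TRF2 uncaps telomeres and activates ATM, which stabilizes p53 and induces Cdkn1a and Mdm2. That suggests entering a rise from day 3, but only if these cells can make p53.

Can they? They are homozygous for a germline deletion of Trp53 exons 2–10, which removes nearly all the coding sequence, including the DNA-binding domain. The deletion does not depend on Cre, so vehicle-treated and day 0 cultures lack p53 too.

Could some activity escape large T, or could a shorter isoform substitute? Escape from large T requires functional p53 to be present, and no isoform could bind its targets without that domain. Low oxygen and passage number can alter background stress, but neither can restore a deleted gene.

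Must Cdkn1a and Mdm2 therefore stay flat? Not necessarily. Cdkn1a also responds to TGF-beta, STAT signalling and other stresses, while Mdm2 responds to growth signals. The relatives p63 and p73 can also act at some p53 targets. As chromosome fusions accumulate, these transcripts might shift, and enrichment software could label that shift a p53 response, although p53 could not have caused it.

Would the lack of a response mean that uncapping had failed? No, because ATM activation and telomere fusion do not require p53.

So what would I enter? "p53-driven transcription: absent in both arms, with no induction on days 0, 3, 5 or 7, because the cells are Trp53-null. Any change in Cdkn1a, Mdm2 or other canonical targets will be interpreted as p53-independent." Given the stated genotype, I am essentially certain of this, though less sure that each individual transcript will remain unchanged.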